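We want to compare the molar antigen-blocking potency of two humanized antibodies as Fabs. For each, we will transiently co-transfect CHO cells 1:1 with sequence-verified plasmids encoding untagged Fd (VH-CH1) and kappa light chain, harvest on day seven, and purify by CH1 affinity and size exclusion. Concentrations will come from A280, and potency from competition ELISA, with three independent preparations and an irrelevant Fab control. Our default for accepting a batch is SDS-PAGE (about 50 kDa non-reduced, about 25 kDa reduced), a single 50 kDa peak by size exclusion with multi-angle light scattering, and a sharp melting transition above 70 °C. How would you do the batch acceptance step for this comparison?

Molar potency depends on the fraction of the A280 signal that comes from correctly paired Fab, so acceptance must establish that fraction.

Aggregates and free chains should be removed by size exclusion. Light-chain dimers, the familiar contaminant, lack CH1 and should pass through the affinity column. An Fd homodimer, however, carries the capture domain and could be retained. It would weigh about 50 kDa and, if disulfide-linked, run at about 50 kDa non-reduced and 25 kDa reduced. Since Fd and light chain often migrate together, neither the gel nor light scattering reliably distinguishes it from Fab. A sharp melting transition shows cooperative unfolding without identifying the chains involved.

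The remaining question is whether such a dimer could be secreted. Unpaired CH1 is normally held in the endoplasmic reticulum, which makes correct Fab the expected product. Escape can depend on the variable domain, though, and a 1:1 plasmid ratio does not ensure equal chain expression. Nothing stated excludes it for these two antibodies.

If half of one preparation were inactive Fd dimer, that Fab would appear about twofold less potent while potentially passing every check. A sequence-dependent bias could recur in all three preparations, and the irrelevant Fab would not reveal it. Acceptance therefore needs a measurement of chain pairing. The two homodimers and the heterodimer have sequence-predicted masses that ordinarily differ by hundreds of daltons or more, well within the resolution of mass spectrometry.

The existing checks should be kept, with non-reduced intact LC-MS added for every batch. A batch is accepted, and its A280 converted to Fab molarity, only when it shows the expected Fd–light-chain mass with no appreciable homodimer.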